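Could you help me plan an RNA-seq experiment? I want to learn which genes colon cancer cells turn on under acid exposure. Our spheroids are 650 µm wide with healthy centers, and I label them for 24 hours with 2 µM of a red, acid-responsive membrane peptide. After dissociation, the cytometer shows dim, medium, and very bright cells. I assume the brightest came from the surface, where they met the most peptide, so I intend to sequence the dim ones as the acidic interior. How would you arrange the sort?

If your peptide is pHLIP variant 3, that gate would probably discard the cells you want. Over 24 hours, acid-dependent retention outweighs limited penetration. Expect a very bright core, a dim layer roughly 50-100 µm deep, and a moderate, nonspecifically labeled rim.

Co-label with non-inserting K-pHLIP in another color to exclude rim cells. Dissociate, compensate for spectral overlap, and sequence pHLIP-positive, control-negative cells against pHLIP-negative cells. Because the evidence comes from one cell line, first check in equatorial sections that only the active peptide lights up your cores.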